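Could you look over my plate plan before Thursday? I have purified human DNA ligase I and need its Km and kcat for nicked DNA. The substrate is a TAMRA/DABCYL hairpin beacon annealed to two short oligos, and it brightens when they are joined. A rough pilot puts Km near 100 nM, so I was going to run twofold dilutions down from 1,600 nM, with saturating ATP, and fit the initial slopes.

Move most of those wells lower. Above roughly 300 nM, a beacon's fluorescence can lag behind ligation, making rates appear to fall. Fitting such points would pull down both Km and Vmax.

Run 10, 20, 40, 70, 105, 145, 185 and 225 nM in triplicate with about 1 nM ligase, or less if substrate depletes quickly. Add 300, 600 and 1,200 nM as diagnostics, since the ceiling rests on thin evidence and yours may differ. Set your cutoff safely below any trace that lags or slows.

If rates turn down, ligate an end-labelled, quencher-free substrate across the whole range under matching conditions, stop early and run a urea gel. Compare fraction ligated × substrate concentration, and consider inhibition only if that also falls. Keep high wells that show no lag and agree with the gel.

Divide valid slopes by the sealed-minus-nicked calibration slope, fit v = Vmax[S]/(Km + [S]), and take kcat = Vmax/[E]. Reaching only twice Km leaves kcat extrapolated, so check stability by refitting without your top point, and report your exclusions.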